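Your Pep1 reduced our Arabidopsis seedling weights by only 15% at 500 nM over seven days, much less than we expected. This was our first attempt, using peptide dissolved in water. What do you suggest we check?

My best bet is that weight understates the response, since Pep1 inhibits roots much more than shoots. Water is a suitable solvent, and 500 nM is normally plenty. I would check these in order:

1. Measure primary root length. Clearly shorter roots mean that the peptide is working, even if weight changes little.

2. Check seedling age and growth, because older or crowded plants show smaller differences. Transfer at four to five days, one per well, into 1 mL of half-strength MS with 1% sucrose. Blot consistently before weighing.

3. Consider peptide loss. Keep single-use aliquots of at least 100 µM at -20 °C in low-binding tubes, recheck the dilution, and add only to cooled medium. Replace the medium on day three, since plants and microbes degrade peptides.

To separate these, run Col-0 at 0, 10, 100 and 1,000 nM with twelve seedlings each, recording root length and weight at seven days. Include 100 nM flg22 as a positive control and, if available, pepr1 pepr2 to confirm specificity.

If both peptides perform poorly, suspect the growth conditions. If flg22 works but Pep1 leaves roots unaffected, try a fresh vial, ideally from another lot, as the peptide itself may be at fault.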